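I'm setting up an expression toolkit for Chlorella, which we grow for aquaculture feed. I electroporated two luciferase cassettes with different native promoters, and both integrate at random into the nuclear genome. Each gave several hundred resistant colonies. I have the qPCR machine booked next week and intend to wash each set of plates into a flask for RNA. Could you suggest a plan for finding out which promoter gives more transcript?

Colonies like yours arise by surviving selection, which does not guarantee luciferase expression. In Chlamydomonas, expressers range from under 5% to about 80% and are often a minority. Silent clones probably dilute pooled transcript toward background, so RT-qPCR can miss differences that luciferase detects. Evidence for this is thin, labs' results are mixed, and Chlorella may differ, so measure your own fraction first.

Assay about 160 random colonies per promoter individually. Subtract the untransformed parent's luminescence, divide by chlorophyll fluorescence, and count those above background. If most express with both promoters, your flasks may serve.

If few do, expand and retest the five brightest per promoter, then combine equal cell numbers for DNase-treated RNA. Replicate with independent transformations. Calculate ΔCq as transgene Cq minus reference Cq, subtract the control promoter's ΔCq, and report 2^(−ΔΔCq). Confirm that amplification clears parental and no-reverse-transcriptase controls and that mRNA follows luminescence.

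Label that ratio as a comparison of top expressers. Beside it, give each promoter's fraction expressing and the activity of its remaining colonies pooled unscreened.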